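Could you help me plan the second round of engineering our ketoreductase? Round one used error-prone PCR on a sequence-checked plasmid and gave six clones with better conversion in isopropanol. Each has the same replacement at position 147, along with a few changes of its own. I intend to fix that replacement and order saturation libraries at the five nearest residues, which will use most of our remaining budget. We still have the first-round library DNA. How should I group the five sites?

Hold the order until you know that position 147 deserves it. All five sites depend on that assumption, and six matching winners do not establish it. A small subpopulation of your checked plasmid could have become most of the library during construction, collecting different extra mutations along the way.

Transform the saved library DNA, select only for the vector, and sequence about four colonies picked blindly. If they also carry the replacement, it is probably background, and the mutations that differ among your winners become the better leads. If none does, it is unlikely to have dominated, although showing that it was rare takes more colonies.

Next, put the replacement and the other candidates individually into a colony-purified, verified parent and compare conversion in fresh cells. Retest apparent failures together with the 147 change, in case they depend on it.

Fix whichever changes actually help, and center the saturation libraries on them, grouping residues whose side chains touch. Your present five sites are justified if 147 passes that test.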